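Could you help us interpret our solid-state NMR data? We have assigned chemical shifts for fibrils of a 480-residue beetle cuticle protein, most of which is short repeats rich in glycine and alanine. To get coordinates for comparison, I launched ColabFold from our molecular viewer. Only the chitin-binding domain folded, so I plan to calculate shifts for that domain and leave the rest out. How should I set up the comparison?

Keep the repeats in until you have seen their alignment. Launching ColabFold from a viewer still uses MMseqs2, which can leave such regions nearly empty. You might be comparing your spectra with the product of a failed search.

1. Retrieve the alignment and plot how many sequences have a residue at each position.
2. Run the whole, unmasked protein through Jackhmmer against UniRef90, small BFD and MGnify. Pool the hits, initially requiring 20% identity and 50% coverage. Reduce the latter if chitin-binding homologues disappear.
3. Overlay the depth plots. This is the decisive check, since the repeats may gain orders of magnitude more sequences.
4. Generate five Amber-relaxed models with eight ensemble passes, and repeat the run independently.
5. Calculate shifts for any recurring topology, even one with pLDDT around 50, and compare them with your fibril assignments.

If a fold replaces the coil, present both searches and say that the answer depends on the alignment. This approach has had little testing, and added hits may share only composition, so let your spectra judge the fold and distrust its atomic details.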